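A sample brings its surrounding liquid into an assay, and ingredients of that liquid can suppress the response. Vaccines preserved with thimerosal illustrate this. The preservative follows the sample onto an antibody assay plate and lowers the signal, possibly by harming the reagents there. A preservative-free standard escapes the effect and so makes a misleading guide.

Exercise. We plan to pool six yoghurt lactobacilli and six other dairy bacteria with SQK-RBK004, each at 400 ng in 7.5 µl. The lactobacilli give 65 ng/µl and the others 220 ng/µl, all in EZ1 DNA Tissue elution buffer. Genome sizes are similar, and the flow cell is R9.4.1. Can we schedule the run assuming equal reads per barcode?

Solution. Equal masses from unequal concentrations carry unequal amounts of buffer, so the most dilute samples face the most interference. The concentrated extracts, at 1.8 µl, resemble the clean standard, while the lactobacilli, at 6.2 µl, resemble the preserved vaccine. Their barcodes may lag, and a run timed on the average would leave them short.

Matching buffer corrects the vaccine comparison, but sequencing also needs enough reads. EZ1 eluate reportedly inhibits rapid barcoding beyond 2 µl, possibly owing to azide, and a buffer effect should cross species. Use 2 µl of each lactobacillus extract plus 5.5 µl of water. The resulting 130 ng can be enough without cleanup, though closure also depends on each genome's repeats. Time the run by the slowest barcode reaching 50×.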